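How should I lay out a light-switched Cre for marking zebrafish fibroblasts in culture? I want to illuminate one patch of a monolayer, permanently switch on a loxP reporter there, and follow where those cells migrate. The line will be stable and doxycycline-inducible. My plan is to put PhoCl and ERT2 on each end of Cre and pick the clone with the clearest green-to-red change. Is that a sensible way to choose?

Red PhoCl does not guarantee active Cre. In stable, inducible HEK293T cells, Cre caged at both ends can change colour without detectable recombination. That result comes from human cells, so treat the fix as a starting design in fish. Build Cre-PhoCl-ERT2-ERT2, with full-length Cre and nothing on its N-terminus, so that a single cut sheds both anchors. It leaks somewhat in the dark. Sorting low expressers and reducing doxycycline curbs this, but also costs light-induced recombination. Choose your cells by how far reporter switching with light exceeds switching with doxycycline alone.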